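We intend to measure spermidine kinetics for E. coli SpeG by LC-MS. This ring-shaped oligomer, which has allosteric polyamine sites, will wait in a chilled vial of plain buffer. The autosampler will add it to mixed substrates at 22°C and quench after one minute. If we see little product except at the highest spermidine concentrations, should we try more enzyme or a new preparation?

Consider what the protein lacks while it waits. An enzyme separated from a substrate that also regulates its structure may need longer to recover than the reaction lasts. More enzyme, or a fresh batch, would inherit the same problem.

Polyamine-free handling can make staphylococcal SpeG look drastically inefficient, probably because it is left unprimed. I would suspect the same of your vial, in which case you would underestimate turnover and overestimate the spermidine needed.

Test this by keeping spermidine in every dilution and having the autosampler deliver acetyl-CoA last. Use 4 mM spermidine in a 100 µg/mL stock and 0.4 mM in a 40× stock, allowing for 10 µM final carryover. Pre-incubate at twice each test concentration until rates plateau, then add an equal volume of 2 mM acetyl-CoA. Interleave otherwise identical unprimed reactions. If priming matters, the gain should be clearest at low spermidine.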